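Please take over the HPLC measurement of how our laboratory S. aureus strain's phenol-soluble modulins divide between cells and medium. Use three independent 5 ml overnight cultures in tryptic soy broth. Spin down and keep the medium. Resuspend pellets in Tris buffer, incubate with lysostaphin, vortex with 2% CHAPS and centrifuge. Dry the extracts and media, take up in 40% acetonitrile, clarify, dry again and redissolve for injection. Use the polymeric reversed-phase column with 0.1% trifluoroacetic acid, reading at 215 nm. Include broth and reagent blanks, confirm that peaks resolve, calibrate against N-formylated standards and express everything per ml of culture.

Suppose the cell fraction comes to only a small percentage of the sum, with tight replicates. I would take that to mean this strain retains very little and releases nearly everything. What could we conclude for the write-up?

A small cell fraction could mean that the cells held little peptide, or that little survived the journey to the column. Detection itself is reasonably secure. Blanks and resolution checks address interference from broth, CHAPS and lysostaphin at 215 nm, while formylated standards and a common volume basis make the fractions comparable. Medium trapped in the pellet would inflate the cell share, so it cannot explain a low value.

The two pools are treated very differently, however. A secreted modulin is separated from the cells and dried. A retained one sits through lysostaphin digestion in mild buffer, without inhibitor or denaturant, as the cells burst and release their peptidases around it. These short peptides are vulnerable substrates, and CHAPS arrives late and generally leaves enzymes active. Surviving molecules, being amphipathic and prone to aggregation, can bind membrane debris and be discarded with it. CHAPS may recover many of them, but more could be lost with the protein that precipitates in 40% acetonitrile.

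The medium also contains proteases and suffers drying losses, but only the cell fraction passes through a concentrated lysate. The likely bias therefore favors the proposed conclusion. Tight replicates offer no protection, because identical handling produces similar losses, and standards injected directly never encounter those losses. For illustration, a true cell share of 30% recovered at one tenth the efficiency of the medium would appear as about 4%.

The write-up could say that most recovered modulin was in the medium, but claiming that the strain retains very little risks mistaking loss for release. That ambiguity is fairly certain, although the size of any loss is unknown. Two checks should precede the stronger claim. First, spike standards into parallel pellets before lysostaphin, and into medium, and measure each peptide's recovery through the whole procedure. Second, disrupt matched pellets immediately in cold, acidified, strong organic solvent to reveal native peptide that spikes may not mimic. Good recovery and a persistently small cell share would support the interpretation.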